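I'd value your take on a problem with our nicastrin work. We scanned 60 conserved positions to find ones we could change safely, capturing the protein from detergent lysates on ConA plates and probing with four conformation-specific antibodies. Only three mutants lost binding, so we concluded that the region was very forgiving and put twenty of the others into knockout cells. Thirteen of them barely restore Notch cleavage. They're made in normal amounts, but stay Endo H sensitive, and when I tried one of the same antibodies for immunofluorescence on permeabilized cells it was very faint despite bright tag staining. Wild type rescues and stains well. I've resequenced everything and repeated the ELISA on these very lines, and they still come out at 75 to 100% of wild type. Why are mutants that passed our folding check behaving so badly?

Your ELISA probably overstated tolerance: mutants can bind well after solubilization and lectin capture yet poorly in cells. ConA also captures immature nicastrin, whereas rescue requires gamma-secretase assembly and ER exit.

1. Most likely, the mutants fold marginally in cells, explaining the faint staining. Why they pass is uncertain: epitopes may recover in detergent, or excess lysate or antibody may hide losses. Titrate both into the linear range. Try growth at 30°C, and preheat lysates across 30 to 60°C before ELISA to expose instability.
2. They may fold but fail to assemble. Test APH-1 and presenilin co-immunoprecipitation in 1% CHAPSO. Normal stability with poor association favors this.
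3. Chaperones or fixation may mask that epitope. Stain with all four antibodies, comparing fixatives.

Compare a few failures with wild type and a rescuing mutant first, by flow on fixed, permeabilized cells. All four antibodies falling below half of wild type, with normal tag staining, suggests misfolding. Then rescreen all 57 that passed in knockout cells for staining, Endo H resistance and Notch cleavage. Your seven rescuers are the best candidates meanwhile.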